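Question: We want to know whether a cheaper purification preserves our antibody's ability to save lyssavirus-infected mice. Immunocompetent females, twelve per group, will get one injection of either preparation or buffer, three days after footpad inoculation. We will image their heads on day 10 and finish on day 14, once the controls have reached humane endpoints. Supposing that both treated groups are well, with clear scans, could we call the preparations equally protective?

Best answer: You would be judging a temporary treatment while it is still at work. Anything that holds down a replicating agent can give a spell of good health, whether or not the host ever gains control. The two possibilities separate only as the treatment fades.

Your antibody supplies that restraint, and virus can keep multiplying in the footpad, outside your images. A preparation that buys a few weeks would look as good as one that saves lives, so you could overrate both and adopt the worse.

You could conclude only that both at least delay disease. One dose sometimes does no more, even with intact immunity: virus can rebound two to three weeks after injection, and mice can die over two months after infection. Labs differ on this, so check it in your model.

Keep the survivors for months, say four, and image the foot, spine and brain throughout. New or rising brain signal can give days of warning before illness. Test apparent cures by quantitative RT-PCR, since scans miss low burdens. If your claim will extend beyond day 3, add groups for the other dosing days. Earlier usually protects better, but there is slight evidence of the reverse, so compare the preparations on long-term survival at each.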